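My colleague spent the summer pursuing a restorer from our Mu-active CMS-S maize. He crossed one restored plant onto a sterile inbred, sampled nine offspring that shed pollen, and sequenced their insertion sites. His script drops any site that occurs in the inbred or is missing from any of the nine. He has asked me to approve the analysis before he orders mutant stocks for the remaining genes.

The script should be rerun to keep sites present in at least seven plants. His cross selects any restored pollen, including grains with new mutations at other loci, so a fertile offspring may really lack his insertion. If one in twenty does, his rule discards the gene over a third of the time. That frequency is uncertain, and genotyping more siblings will refine it. He should confirm noncarriers by PCR and test them for allelism with the original restorer. A plant with a nonallelic restorer gives him no reason to reject a candidate.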